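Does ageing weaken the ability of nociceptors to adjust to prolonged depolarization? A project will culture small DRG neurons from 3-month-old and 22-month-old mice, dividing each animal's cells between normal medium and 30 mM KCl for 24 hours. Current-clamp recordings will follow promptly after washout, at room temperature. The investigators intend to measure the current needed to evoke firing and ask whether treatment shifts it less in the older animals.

The quantity of interest is a difference between two treatment effects:

D = (KCl − control) in old mice − (KCl − control) in young mice.

D is informative only if the measurement responds to KCl. In small mouse sensory neurons, a day of treatment raises the current needed to fire on a ramp and lowers spike counts during strong steps, but mostly produces no clear shift in step rheobase. With step rheobase alone, both brackets could be near zero even if ageing abolished adaptation. The procedure follows from this.

1. Because the result depends on how current is delivered, give every cell both 1 s ramps and 1 s steps from −60 mV, in 10 pA increments up to 1 nA. Record the smallest of each that evokes a spike.

2. Because the firing deficit emerges at three and four times step rheobase, count spikes at one, two, three and four times that value. Keep the absolute currents too, since they differ between cells.

3. Because treatment stops some cells from firing to any ramp in this range, treat those failures as outcomes. Expect roughly half of treated cells to fail, against a fifth of controls, although old mice may differ. Verify that each still spikes to a step, and report the fraction in all four groups.

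4. Because omitting failures removes the least responsive cells, assign them 1 nA. If f is the failure fraction and R is the responders' mean, the group mean is (1 − f) × R + f × 1 nA. The size of the rise thus depends on the ceiling, which must be identical at both ages.

5. Repeat the comparison using R alone. The usual KCl rise in mouse remains clear without failures.

6. Calculate each animal's treatment effect, then estimate D and its confidence interval across animals. Inspect control values as well, since old cells already near the ceiling would have little room to rise.

Use ramp rheobase as the primary outcome, and conclude that ageing weakens adaptation if young mice show the rise and D is clearly negative, with failure fractions and strong-step counts supporting that reading.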